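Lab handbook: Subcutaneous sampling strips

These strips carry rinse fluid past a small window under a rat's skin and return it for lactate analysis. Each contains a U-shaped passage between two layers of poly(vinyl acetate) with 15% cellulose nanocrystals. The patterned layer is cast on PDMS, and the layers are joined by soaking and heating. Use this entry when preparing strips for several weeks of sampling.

Heat-press every dried film before it leaves its mold.

1. Choose ridges about 50 µm wide, because even pressed 100 µm passages can adhere shut under the skin.
2. Press film and mold between PTFE sheets for one hour at 90 °C, then cool and peel. Otherwise, soaking and bonding take away half the depth or more.
3. Section a bonded spare, since open grooves look good either way. Keep the lowest pressure that preserves the passage.
4. Check return flow at each session, because this width has had little testing in animals.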